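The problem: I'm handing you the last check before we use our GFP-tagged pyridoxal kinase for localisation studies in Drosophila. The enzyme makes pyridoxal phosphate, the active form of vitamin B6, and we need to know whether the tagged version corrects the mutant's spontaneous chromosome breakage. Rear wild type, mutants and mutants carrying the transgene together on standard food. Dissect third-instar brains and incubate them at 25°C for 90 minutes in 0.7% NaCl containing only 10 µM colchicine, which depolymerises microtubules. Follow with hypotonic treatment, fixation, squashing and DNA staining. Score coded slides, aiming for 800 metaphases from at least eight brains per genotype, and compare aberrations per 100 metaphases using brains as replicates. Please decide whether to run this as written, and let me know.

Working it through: The question is whether this assay could make the transgene look as though it rescues when it does not, or conceal a real rescue. My first thought concerns the bare saline. Going by the limited experimental evidence, sugar aggravates breakage when pyridoxal phosphate is scarce, so removing the brains from their sugary haemolymph might weaken the phenotype. But the cells reaching metaphase within 90 minutes will mostly have replicated their DNA in the larva, and will bring that damage with them. We are also asking about spontaneous breakage, and adding glucose would turn this into a challenge experiment. Adding pyridoxal phosphate could suppress the very defect we need to see. The saline can stay.

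Could the food mask the mutation? Standard food supplies vitamin B6, but dietary forms generally need this kinase to become usable inside cells. Vitamin shared between larvae reared together faces the same obstacle. Besides, the mutants without the transgene eat the same food, so any masking would be visible and could not pass for rescue.

Colchicine might distort the comparison if the genotypes divide at different rates. However, the denominator is metaphases, so slower division mainly means more searching. Spindle disruption also does not produce chromatid breaks over so short an arrest, and this is, as far as I know, a routine preparation for larval neuroblasts. Any damage from handling will appear in the wild type.

That leaves the numbers. If mutants have around five aberrations per hundred metaphases and wild type has under one, I would be comparing roughly forty events with a handful. Those rates are illustrative, but they suggest ample sensitivity to substantial rescue, even if a slight residual defect could escape. Coding deals with scorer bias, and using brains as replicates stops one unusual larva from counting as a hundred independent observations.

None of these objections survives, and I am confident that the design will show whether the tagged kinase corrects the breakage. I will tell them to run it as written.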